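Lit from below, the fatty liver of a cholesterol-fed zebrafish larva looks dark, but reliably so only after about 48 hours without food. Fasting possibly shifts fat into the liver. Whatever the mechanism, examining comfortable animals misses responders, because some differences need a challenge to become visible.

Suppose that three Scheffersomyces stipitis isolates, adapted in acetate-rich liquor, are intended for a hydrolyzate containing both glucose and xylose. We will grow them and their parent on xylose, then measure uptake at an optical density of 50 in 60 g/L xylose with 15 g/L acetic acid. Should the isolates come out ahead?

Despite the acid, these cells avoid one hardship of real use, and an advantage tied to that hardship will stay hidden. Pre-induced yeast resemble the fed larvae, while having to change sugars under stress corresponds to the fast. Isolates whose gain lies there may finish level with the parent or behind it, making successful adaptation look futile.

Growing the inoculum on glucose can overturn that order. On limited evidence, a parent can lose roughly two-thirds of its rate while such isolates keep theirs, possibly through better switching. Other lines lead only when pre-induced, so prepare both inocula, each on 50 g/L sugar. Harvest before it is spent, measure uptake from pitching, and rank separately, giving the glucose-grown result priority for this hydrolyzate.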